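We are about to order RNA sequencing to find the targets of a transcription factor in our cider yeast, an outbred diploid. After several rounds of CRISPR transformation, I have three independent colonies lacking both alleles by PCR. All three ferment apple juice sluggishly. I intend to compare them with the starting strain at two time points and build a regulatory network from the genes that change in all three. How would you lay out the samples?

Sequence DNA before ordering any RNA libraries. Your colonies may share loss of heterozygosity (LOH), either caused by editing or selected because it let them survive. Newly homozygous regulatory variants could then shift expression in all three, and your overlap filter would keep those changes as targets.

Submit the immediate starting strain, each null, single-allele deletions and other CRISPR edits. For every site heterozygous in the starting strain, chart the alternate-read count over the total count. A sustained move from one half to zero or one reveals LOH. Get copy number from 2 × window depth / median nuclear depth, using about 500 bases per window. Tracts just as common in controls implicate the editing, whereas a haplotype shared only by nulls suggests selection.

If the genomes are otherwise parental, use your design with replicate cultures. If they carry large tracts, pair each null with its own add-back at both time points, or profile sequenced single-allele deletions. Expression restored by the add-back depends on the factor in that background. It does not show that your original yeast could live without it.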